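A change confined to one part of a sample fades when I measure everything together. Today's reading gave me two examples. Kidney cells missing the protein Rac1 have excess activity of RhoA, a contraction regulator, just before dividing. Extracts of ordinary cultures can look normal, because most of the cells are in other phases.

Then there's a pain test in which mice learn to leave a dark chamber where their injured paw is prodded. Under one protocol, males apparently learn and females don't, though the evidence is slim and the reason unknown. Averaging the sexes shrinks a painkiller's effect.

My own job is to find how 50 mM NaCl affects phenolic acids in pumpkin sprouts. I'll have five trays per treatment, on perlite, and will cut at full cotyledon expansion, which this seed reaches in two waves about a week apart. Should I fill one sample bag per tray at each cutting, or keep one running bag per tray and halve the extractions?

The waves are my cell phases, or my two sexes. A running bag could reduce a strong response in one wave to something I'd dismiss. I can't assume that either wave is the uninformative one, as the nonlearning mice are, since each might respond in different compounds.

In melon, equally developed sprouts picked a week apart can differ in phenolics more than salt treatments do, and their salt responses can differ too. Pumpkin may not follow suit, but only separate bags will tell me. I'll use twenty, aiming for at least 0.1 g of dry tissue in each, and record their counts and weights. For each acid I'll fit salt, wave and their interaction, with a random term for tray. I'll combine waves in later work only if both their composition and their responses prove similar.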